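Why would a large excess of inhibitor only partly block a membrane transporter? If its target faces the cell's interior, too little may be getting through the membrane. Opening the membrane with detergent can make inhibition complete. In general, what works on exposed material can fall short behind a barrier.

**Exercise**

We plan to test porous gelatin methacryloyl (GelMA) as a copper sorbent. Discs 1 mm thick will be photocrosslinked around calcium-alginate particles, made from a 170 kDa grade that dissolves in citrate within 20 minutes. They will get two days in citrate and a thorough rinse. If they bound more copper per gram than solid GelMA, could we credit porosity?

**Solution**

The dissolution time describes exposed particles, but these are embedded, and an enclosing layer can restrict passage in either direction. GelMA takes the membrane's role, probably keeping long chains in. Since alginate binds copper, any residue would exaggerate the benefit of pores.

We could not yet credit porosity, because 170 kDa alginate can lose its calcium and still be present two days later. We cannot open this barrier without changing the sorbent, so use chains of about 16 kDa, which can clear within 48 hours. Stir 20 mg/mL alginate at 80 °C for three days, dialyze at 3.5 kDa and freeze-dry. Retention is not found consistently across laboratories, so template pilots with fluorescein-labeled alginate of each length, and confirm that the centers lose their signal before measuring copper.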